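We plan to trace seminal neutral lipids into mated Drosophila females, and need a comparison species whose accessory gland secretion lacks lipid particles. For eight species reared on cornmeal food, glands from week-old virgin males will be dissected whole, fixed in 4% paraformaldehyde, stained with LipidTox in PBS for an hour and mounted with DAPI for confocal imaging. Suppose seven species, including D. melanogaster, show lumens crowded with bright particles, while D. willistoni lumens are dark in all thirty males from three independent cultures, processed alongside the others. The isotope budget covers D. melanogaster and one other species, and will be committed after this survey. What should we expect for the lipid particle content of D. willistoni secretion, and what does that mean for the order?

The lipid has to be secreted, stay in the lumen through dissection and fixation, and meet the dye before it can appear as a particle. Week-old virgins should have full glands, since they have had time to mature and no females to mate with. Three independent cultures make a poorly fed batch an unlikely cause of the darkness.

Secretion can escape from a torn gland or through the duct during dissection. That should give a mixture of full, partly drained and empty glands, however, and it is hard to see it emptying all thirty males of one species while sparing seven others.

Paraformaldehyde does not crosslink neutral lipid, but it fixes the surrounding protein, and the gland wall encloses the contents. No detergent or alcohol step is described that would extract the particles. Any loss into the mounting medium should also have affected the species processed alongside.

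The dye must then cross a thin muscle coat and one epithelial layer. What shows that it does so in D. willistoni? The bright relatives vouch for the dye batch, the microscope and their own gland walls. This wall is the one part of the route that they do not share. If it admits dye poorly, it will do so in every male, and the false negative will be as reproducible as a true absence.

So there is no evidence yet that dye and secretion ever met in this species. Reasoning cannot tell me whether a barrier exists or what it would consist of, but I can bypass the wall by cutting glands open and letting LipidTox reach the contents directly. That costs a few flies, whereas the isotope money can be spent only once.

For now I would treat D. willistoni as unscored, with abundant particles still quite possible, and stain opened glands before ordering. I would use DIC to locate the retained secretion and any globules in it, and process cut D. melanogaster glands as the positive control. Stained particles would disqualify D. willistoni and mean surveying more species, while exposed secretion that remains negative would support the order. I am confident the short delay is warranted.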